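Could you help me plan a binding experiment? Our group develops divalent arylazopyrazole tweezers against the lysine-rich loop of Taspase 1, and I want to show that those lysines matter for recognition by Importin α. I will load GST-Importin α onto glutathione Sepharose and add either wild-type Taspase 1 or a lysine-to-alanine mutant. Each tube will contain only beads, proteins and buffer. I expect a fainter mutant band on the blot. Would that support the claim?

Yes, and an ordinary pull-down suits the question. Trouble arises when divalent, arylazopyrazole-linked tweezers are present, because most stick to glutathione Sepharose and make the bands uninterpretable. Your tubes compare two versions of the prey without any compound, so there is no tweezer to stick.

Prepare one batch of bait-loaded beads and divide it equally. Check that both Taspase 1 preparations are soluble and of comparable quality, then add them at the same concentration, saving a sample of each input. Run each prey against GST-only beads as well, to measure background binding. Keep incubation times and washes identical.

Elute, and blot the inputs alongside the bound fractions, using detection that recognises both variants equally and stays within its linear range. Subtract the GST-only background, normalise to input and recovered bait, and repeat with independent preparations.

If the mutant is reproducibly recovered less well, conclude that those lysines contribute to Importin α binding under your conditions. Go ahead with the pull-down as planned.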